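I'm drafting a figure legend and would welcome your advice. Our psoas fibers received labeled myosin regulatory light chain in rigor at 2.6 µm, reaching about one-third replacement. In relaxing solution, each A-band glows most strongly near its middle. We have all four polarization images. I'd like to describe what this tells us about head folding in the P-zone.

That glow probably reflects extra label. Rigor exchange favors sites outside overlap, including much of your P-zone, because easy access apparently outweighs any loosening by cross-bridge strain. Other groups' results vary, so check by fitting uniform and zone-specific densities, each blurred by your measured point spread function.

Assess conformation using the intensity-normalized order parameter from your four images, P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe-to-filament angle. Fit observed P2 as blurred (density × P2) divided by blurred density. Claim a structural difference only if zonal P2 differs.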